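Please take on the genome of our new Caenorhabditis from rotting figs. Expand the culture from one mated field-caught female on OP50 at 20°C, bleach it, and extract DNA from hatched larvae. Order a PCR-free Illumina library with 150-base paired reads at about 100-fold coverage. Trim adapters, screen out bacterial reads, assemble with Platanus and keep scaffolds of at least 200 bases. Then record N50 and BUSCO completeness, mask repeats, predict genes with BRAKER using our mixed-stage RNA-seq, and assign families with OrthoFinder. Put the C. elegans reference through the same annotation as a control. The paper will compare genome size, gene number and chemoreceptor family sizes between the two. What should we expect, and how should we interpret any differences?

A mated female points to an outcrossing species, and wild outcrossing Caenorhabditis can be extremely heterozygous. My culture will start with up to four haplotypes, or more if she mated repeatedly, whereas the C. elegans reference is effectively homozygous. Platanus is designed to merge alleles, but very divergent stretches may still assemble separately, and a 200-base cutoff will retain many of them. BRAKER would then predict both copies and OrthoFinder would count them as paralogs. I think this is a substantial risk, and it would inflate genome size, gene number and chemoreceptor families together.

That result would look convincing, because an outcrosser could truly have a larger genome than a selfer. BUSCO completeness would not expose it, and even the duplication score could understate it, since conserved genes merge more readily than variable chemoreceptors. Reannotating C. elegans controls for gene prediction but leaves assembly errors untested. Read depth is more informative, as separated alleles share the coverage of one locus while real duplicates each receive a full share.

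Bacterial contamination worries me less after bleaching and read screening, and PCR-free coverage at 100-fold is ample. Weak chemoreceptor expression may cost some gene models, but that would tend to hide expansions. Prolonged sibling mating would reduce heterozygosity, although it takes months, risks losing the line and can leave large regions segregating.

I will sequence as planned, but before annotation I will map the reads back and remove redundant scaffolds that both align to a longer counterpart and have reduced depth, allowing for lower X coverage from males. I will also check each apparent chemoreceptor expansion by summing depth across its members relative to single-copy autosomal genes. A somewhat larger genome and repertoire would not surprise me, but only differences supported by depth will enter the paper as biology.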